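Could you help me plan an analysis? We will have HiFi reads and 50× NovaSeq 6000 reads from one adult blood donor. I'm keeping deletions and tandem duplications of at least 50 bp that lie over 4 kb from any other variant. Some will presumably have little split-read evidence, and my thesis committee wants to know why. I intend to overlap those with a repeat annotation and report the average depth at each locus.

Measure two things separately on each variant allele: whether its junction is distinctive, and how many error-free reads cross it. Repeat overlap tells you neither, and depth includes noisy reads and reads that miss the junction.

Take a few dozen unsupported variants plus supported ones, keeping deletions and duplications apart.

1. Cluster HiFi reads by summed indel length, counting indels of at least 10 bp. Assemble the cluster closest to the variant's size with SPOA, including 2 kb flanks. Require at least three spanning reads with under 0.1% error, since a faulty consensus imitates bad sequencing.
2. Score all read-length breakpoint windows against the reference with and without the variant. Calculate the share favouring the variant.
3. Map your NovaSeq reads to the allele with BWA-MEM and count perfect breakpoint crossings.

Expect about three quarters of unsupported duplications to be distinctive, usually with under five clean reads, against roughly 15–20 when supported.

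Below a share of 0.3, use longer reads. From 0.5 upward, review software thresholds if clean reads are plentiful. If they are scarce, recheck the consensus, then search for noisy, missing or misplaced reads.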